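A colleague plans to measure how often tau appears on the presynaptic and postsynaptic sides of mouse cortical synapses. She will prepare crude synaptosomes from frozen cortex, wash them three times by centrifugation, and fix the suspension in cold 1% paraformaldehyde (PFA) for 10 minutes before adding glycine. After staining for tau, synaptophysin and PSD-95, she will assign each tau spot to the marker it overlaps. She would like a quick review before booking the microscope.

Fix with ethylene glycol bis(succinimidyl succinate), or EGS, drop every dispensable spin, and test for aggregates before assigning tau. Even her mild PFA treatment clumps suspended synaptosomes, which can put one terminal's tau against another's PSD-95. EGS adds no visible clumps, although that contrast rests on images without counts.

She should resuspend in ice-cold PBS, pass the sample once through a 27-gauge needle, and fix for 10 minutes in 2–2.5 mM EGS in PBS. Quenching takes 30 minutes at 4°C in 50 mM glycine, pH 7.0. The particles then get an hour on positively charged glass. Support for their retention is anecdotal, so she should compare fields before and after washing.

Synaptosomes also aggregate without fixative, increasingly with pelleting and waiting. Neither an unfixed control nor a dilution series excludes this. She should dye two aliquots differently, mix them before processing, and count particles bearing both colors. If these appear, she should cut spins and delays further and recheck before scoring tau on either side.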